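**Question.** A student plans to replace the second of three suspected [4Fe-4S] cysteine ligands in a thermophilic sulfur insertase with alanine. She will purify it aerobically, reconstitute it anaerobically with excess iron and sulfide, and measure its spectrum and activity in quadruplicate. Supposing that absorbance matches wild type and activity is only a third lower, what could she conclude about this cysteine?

**Model answer.** The design treats one small alteration as an all-or-nothing test. If an intervention merely weakens its target, a persisting outcome can be mistaken for independence. Similarly, software meant to erase vowel variability from what speakers hear leaves much of it, probably through processing errors, so continued self-correction cannot show that hearing is irrelevant.

Here, reconstitution probably loads a site that the substitution has only weakened, inviting the false verdict that the cysteine is uninvolved.

She cannot exclude it, because losing a real ligand can give exactly this result. She should compare A410/A280 with wild type before reconstitution, at matched air exposure, as well as afterwards. She should also assay folded double and triple variants, looking for progressive loss and treating the triple as the candidate negative control.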